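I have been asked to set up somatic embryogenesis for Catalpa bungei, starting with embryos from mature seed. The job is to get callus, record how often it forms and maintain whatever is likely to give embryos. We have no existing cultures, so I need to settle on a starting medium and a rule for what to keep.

My instinct is 2,4-D with a trace of cytokinin, then picking yellow, friable pieces. With this material, though, that would probably leave me only brown, dying tissue. I need cytokinin to dominate, so I'll use MS with 1.5 mg/L benzyladenine and 0.2 mg/L NAA, which should give green callus on half or so.

I mustn't discard the firm green lumps. They are what can turn embryogenic after a passage on DKW and a move back to MS, both rich in cytokinin. The recipe has narrow support, so I'll confirm that our seed gives embryos before expanding.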